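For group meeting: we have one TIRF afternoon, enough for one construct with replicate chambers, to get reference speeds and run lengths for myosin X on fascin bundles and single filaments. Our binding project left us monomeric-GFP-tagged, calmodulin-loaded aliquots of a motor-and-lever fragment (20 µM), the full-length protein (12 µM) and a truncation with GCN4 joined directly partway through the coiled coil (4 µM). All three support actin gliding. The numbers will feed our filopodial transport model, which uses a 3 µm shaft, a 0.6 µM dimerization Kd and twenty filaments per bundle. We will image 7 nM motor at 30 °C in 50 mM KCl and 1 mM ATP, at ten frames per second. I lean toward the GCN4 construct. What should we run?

Gliding tells us that all three preparations contain working motors, but a lawn of monomers can move actin, whereas single-molecule runs need paired heads. That rules out the motor-and-lever fragment. It also seems to count against the full-length protein, since a 0.6 µM Kd leaves only about 2% of its chains dimerized at equilibrium at 7 nM.

GCN4 solves the dilution problem, but the junction worries us. Myosin X pairs through an antiparallel coiled coil, and GCN4 is parallel. Joining them directly, partway through the native sequence, probably changes the spacing and orientation of the heads. That geometry influences whether the motor steps along one filament or reaches its neighbors, so we could collect beautiful tracks and still get the wrong difference between bundles and single filaments. Replicate chambers would not expose the error, and our model would inherit it.

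Could we get native dimers instead? If the Kd applies to the intact protein, roughly 85% of chains are paired in the 12 µM stock. Tail autoinhibition may lower that considerably, but crowding motors on actin without ATP should encourage pairing. Those dimers need only survive long enough after dilution to be imaged. Their lifetime is our main uncertainty, although leftover monomers should mostly contribute background and brief binding, so failure would be visible as a shortage of runs. Crowding could also create larger clusters with misleadingly long runs. Monomeric GFP is unlikely to drive pairing itself, and ten frames per second is adequate for runs lasting around a second or longer.

We will run the full-length protein on both tracks, accepting fewer events for the native geometry. For each chamber, we will preincubate concentrated motor with actin without ATP, then dilute to 7 nM in ATP buffer and image immediately. Only moving spots with brightness consistent with two GFPs will supply numbers for the model.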